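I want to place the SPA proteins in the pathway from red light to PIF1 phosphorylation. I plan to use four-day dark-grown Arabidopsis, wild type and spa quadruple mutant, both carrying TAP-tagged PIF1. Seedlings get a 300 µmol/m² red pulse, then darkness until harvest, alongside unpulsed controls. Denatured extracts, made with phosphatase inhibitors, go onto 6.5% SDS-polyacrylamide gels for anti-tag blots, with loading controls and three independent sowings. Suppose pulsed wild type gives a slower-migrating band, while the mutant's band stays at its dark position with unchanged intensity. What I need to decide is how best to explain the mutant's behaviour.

Let's put two routes on the board. If SPAs only help destroy PIF1 after phosphorylation, the mutant should accumulate the shifted band. If they are needed for phosphorylation, its band should stay put, as we see.

Could phosphorylation be invisible? Some phosphates don't alter mobility, but wild type shows that this protein's light-induced modification resolves on this gel. The mutant would need a different, silent set of sites, which would still mean that the normal modification requires SPAs. Nor is rapid destruction of a shifted form likely, because that would drain the dark-position band.

Could the pulse fall short? With a photoconversion cross-section of roughly 5,000 m²/mol, 300 µmol/m² gives about 1.5 conversion events per phytochrome, enough to turn most of it into Pfr. The mutant de-etiolates in darkness and could differ in phytochrome content, but a modest deficit should give a weaker shift. Phosphorylation takes a few minutes and degradation follows over minutes to tens of minutes, so a harvest that catches the wild-type shift should also catch a moderately slowed one. Seeing nothing implies a large defect.

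The best explanation is therefore that SPAs are required for normal, rapid, red-induced PIF1 phosphorylation, acting at or before that step, and that PIF1 stays stable because it lacks the mark that triggers degradation. We can confirm the shift's identity with phosphatase treatment. Whether SPAs are the kinase, recruit it or maintain phytochrome signalling remains open, and a phytochrome blot and kinase assays with purified proteins would begin to separate those roles.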